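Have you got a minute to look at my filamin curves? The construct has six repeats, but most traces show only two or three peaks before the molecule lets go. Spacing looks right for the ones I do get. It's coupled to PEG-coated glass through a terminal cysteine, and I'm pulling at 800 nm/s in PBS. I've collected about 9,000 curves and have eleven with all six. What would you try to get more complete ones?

Assuming you're picking up nonspecifically, the tip is probably grabbing partway along the chain or letting go early. The correct spacing suggests the protein is fine, and eleven in 9,000 is unsurprising.

- The best fix is a specific handle opposite the cysteine. Cohesin-dockerin type III or Fgβ with SdrG comfortably outlasts filamin unfolding and rebinds for thousands of pulls.
- Without recloning, try a bare gold-coated or freshly cleaned nitride tip, pressing at about 1 nN for 1 to 2 seconds.
- Check that the retraction covers the unfolded protein plus PEG, using at least 350 nm.

Detachment forces near your unfolding forces indicate a weak grip, whereas strong detachment after few peaks indicates mid-chain pickup. Keep partial traces with clean detachments for contour length analysis.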